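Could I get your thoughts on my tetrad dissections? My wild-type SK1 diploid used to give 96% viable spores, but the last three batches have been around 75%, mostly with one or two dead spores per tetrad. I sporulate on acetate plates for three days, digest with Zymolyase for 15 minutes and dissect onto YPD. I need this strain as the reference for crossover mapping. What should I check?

I'd first go back to the freezer, because the likeliest problem is the diploid you've been propagating. SK1 sporulates so readily, even on ageing YPD plates, that working stocks can become mixtures, and passaging can also pick up mutations or an extra chromosome. Streak the frozen haploid parents on glycerol to exclude petites, mate them afresh and sporulate two or three independent diploids promptly.

The next suspect is damage during digestion or dissection, especially if the Zymolyase batch or needle has changed. Try 5, 10 and 15 minutes in 1 M sorbitol, and use the shortest digestion that lets the spores separate easily. Stop it by diluting gently and chilling, and don't vortex. Third comes the YPD, since old, dry or badly made plates can impair germination. Use a fresh batch or borrow some that work. Three days on acetate is fine.

To separate these in one round, dissect the current and fresh diploids side by side on both old and new YPD, with about 20 tetrads per combination. That is enough to distinguish 75% from 96%. If only the current diploid is poor, discard it. If death follows the plates, replace them. If everything is poor, titrate fresh enzyme and have a colleague dissect the same digest with another needle.

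Your existing plates can help today. Random death at 75% viability gives about 32% of tetrads with four live spores, 42% with three, 21% with two and 5% with one. A match fits handling or media, whereas excess tetrads with two or zero survivors suggest meiosis I nondisjunction. A single recessive lethal would allow at most two survivors. Look at the empty positions under the microscope too, as no cell means a lost spore, a single cell means failed germination or damage, and a microcolony suggests a genetic defect.

Hold off mapping until you're back near 95%, since scoring only complete tetrads from a sick reference could bias your distances.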